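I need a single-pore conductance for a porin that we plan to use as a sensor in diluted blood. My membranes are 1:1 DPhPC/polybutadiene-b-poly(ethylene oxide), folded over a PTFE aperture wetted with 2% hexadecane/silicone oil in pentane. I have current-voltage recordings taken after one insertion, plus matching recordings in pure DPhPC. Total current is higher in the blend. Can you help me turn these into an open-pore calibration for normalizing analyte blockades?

A recorded current is the sum of what passes through the pore and what leaks around it. Your two membranes may differ in that second term, because these hybrids are reported to leak after pretreatment with hexadecane/silicone oil, whereas DPhPC tolerates it. Counting leak as pore current would inflate the conductance and make fractional blockades look too shallow. A DPhPC blank cannot correct this, so change the oil before calibrating.

1. Assemble a chamber and film that carry no silicone residue. Making another membrane on the present aperture retains the old oil.
2. Pretreat with one drop of 4% v/v hexadecane in pentane, allowing about two minutes for evaporation. This is the decisive change, and it suits your lipid controls too.
3. Add buffer, followed by the 1:1 blend at 5 mg/mL in pentane. Lower and raise the liquid past the aperture, then leave the membrane for five to ten minutes.
4. Confirm by capacitance that you have a thin membrane. Before adding protein, measure G = [I(V) − I(0)]/V. A useful target is under 0.1 nS, equivalent to 10 pA at 100 mV.
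5. Add the porin and divide each single insertion step by the voltage. Normalize blockade depths to that pore's current with its own membrane's baseline removed.
6. Calibrate each composition separately. Hybrids can favor a smaller form of a pore that has several oligomeric sizes, so even a good seal does not guarantee the lipid value.

The leak's size and mechanism are unknown, and the evidence is limited to one short copolymer, apertures near 100 µm and 150 mM NaCl. To see whether it applies to your system, measure several independent pore-free membranes of each composition with each oil. Extra conductance only in the hybrid with silicone oil points to the pretreatment.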